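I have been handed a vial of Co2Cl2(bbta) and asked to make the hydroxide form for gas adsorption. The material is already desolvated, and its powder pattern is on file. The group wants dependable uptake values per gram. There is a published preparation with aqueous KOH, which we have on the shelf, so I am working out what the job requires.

Uptake values come from dividing adsorbed gas by the mass of everything in the tube. KOH can form significant Co(OH)2 beside the framework, which would inflate my denominator. I want plenty of base but little free hydroxide, so I will use 1 M aqueous ammonia at 1 mL per mg. That means three room-temperature soaks of roughly a day each, with filtration and fresh solution between them, followed by water washes. Not every lab finds the same thing, so I will check my powder for Co(OH)2 reflections and leftover chlorine.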